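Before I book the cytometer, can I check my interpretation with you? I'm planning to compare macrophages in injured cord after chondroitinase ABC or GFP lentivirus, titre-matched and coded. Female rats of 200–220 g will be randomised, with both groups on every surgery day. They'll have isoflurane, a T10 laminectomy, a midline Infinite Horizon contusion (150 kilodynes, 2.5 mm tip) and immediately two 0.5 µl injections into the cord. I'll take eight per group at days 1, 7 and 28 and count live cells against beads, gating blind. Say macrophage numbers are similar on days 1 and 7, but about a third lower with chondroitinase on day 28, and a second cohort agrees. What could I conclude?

The Infinite Horizon drives its tip into the cord until it senses the preset force, then withdraws, recording the actual force and displacement for each rat. Blows do vary a little, through overshoot, clamping or the occasional contact with bone, and a worse injury generally recruits more macrophages. So could your chondroitinase animals simply have been hit more gently?

For that to explain the result, the milder blows would have to fall consistently in one group. You're randomising, coding the vectors and operating on both groups each day, and the virus goes in after the impact, so neither the treatment nor drift in the instrument has a route to doing that. A chance imbalance is possible with eight rats per group, but it would have to be sizeable and then recur in the same direction in the second cohort. The day 1 and day 7 animals are different rats, so they can't vouch for the day 28 injuries, but their similar counts also argue against a systematic bias. Unequal impact isn't a credible explanation here, and the force and displacement records you'd normally report will document that.

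The timing makes sense too. Lentiviral expression takes days to build, and the consequences of matrix digestion accumulate, so a late effect is reasonable. The titre-matched GFP group accounts for the injections and exposure to vector, while the beads give you numbers that don't depend on the proportions of other cells.

You could conclude that chondroitinase gene delivery reduces the macrophages recovered from the injured cord by about a third at four weeks, with no detectable change on days 1 or 7. That fits less persistent inflammation after a similar early influx. The counts won't say whether late recruitment, proliferation or survival changed, or whether the enzyme acts through tissue sparing, but the treatment effect would stand. Go ahead and book the cytometer.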